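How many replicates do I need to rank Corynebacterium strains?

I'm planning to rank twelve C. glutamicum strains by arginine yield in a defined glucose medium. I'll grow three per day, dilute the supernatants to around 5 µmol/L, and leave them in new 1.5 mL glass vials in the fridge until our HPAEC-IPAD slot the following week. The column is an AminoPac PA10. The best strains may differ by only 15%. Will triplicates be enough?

Your dilute samples will be sitting in unwashed glass for different lengths of time, and that matters more than the replicate count. Such vials add a peak where arginine elutes, equivalent to about 0.6 µmol/L on filling and about 2.4 after a week in the fridge. At your dilution, the oldest samples could read some 50% high, and strains could win just by being harvested first. Triplicates stored together would share the error.

Use polypropylene for every sample, standard and blank. Your particular glass may be fine, since the problem is only confirmed for one supplier. To find out, run pure water from both kinds of vial, fresh and after your longest wait, next to a low arginine standard. No peak at arginine's position means you can keep the glass.

Stay with your defined medium for this assay, because corn steep liquor gives its own overlapping peak even in polypropylene. Go ahead with triplicate cultures, store the dilutions in polypropylene, and add replicates if the leaders are too close to separate.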